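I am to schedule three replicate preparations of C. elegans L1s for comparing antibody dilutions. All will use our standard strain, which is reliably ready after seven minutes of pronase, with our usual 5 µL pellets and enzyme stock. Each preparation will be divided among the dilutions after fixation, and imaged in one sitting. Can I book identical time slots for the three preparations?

Day-to-day microscope drift is no worry, since each replicate's dilutions are imaged together. I do pause at opening specimens by the clock, because any that open more slowly admit less probe and look falsely weak.

That requires material that differs from what the clock was set for. Between strains it is a real danger: some take 7 minutes, others 15–30, and a few resist 30, so each tube must be stopped when fragments and single cells increase. But I have only the strain whose timing we know, at its usual pellet size, and every dilution draws on the same digest.

I will book three identical slots, allowing two minutes for SDS-DTT and seven for pronase, plus washes and fixation. Then I will compare dilutions within each preparation.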